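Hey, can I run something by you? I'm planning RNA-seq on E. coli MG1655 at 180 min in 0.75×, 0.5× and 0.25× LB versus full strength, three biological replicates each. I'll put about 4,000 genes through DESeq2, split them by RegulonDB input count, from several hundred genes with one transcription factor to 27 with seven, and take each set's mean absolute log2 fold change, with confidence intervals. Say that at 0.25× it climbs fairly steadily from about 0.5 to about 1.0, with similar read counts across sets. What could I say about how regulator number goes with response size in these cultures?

The sets differ in size by more than tenfold, which raises the question of whether that alone could produce a slope. Fewer genes make a mean less precise, but do not raise its expected value. With a rough gene-to-gene standard deviation of 0.7, the standard error is about 0.03 for 500 genes and 0.13 for 27. If those 27 represent only ten independent operons, it approaches 0.22. The endpoint is therefore loose, but a rise of 0.5 supported by the intermediate sets is unlikely to come from this.

Taking absolute values does turn noise into a positive signal. With a rough log2 fold change error of 0.2, an unchanged gene contributes about 0.16, and a strongly responding gene gains almost nothing. Similar read counts should keep that floor comparable across sets, so it would tend to flatten the trend.

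Nutrients also run out at different times. Quarter-strength LB supports roughly a quarter of the biomass, so it exhausts its preferred substrates about two doublings, or 40 to 60 minutes, earlier. At 180 min the cultures may well differ in growth state. That is part of their response to dilution, and it limits generalisation without undermining the comparison among genes.

The supported statement is that genes with more annotated regulators respond more strongly on average in these cultures, with mean absolute changes rising from about 1.4-fold to 2-fold in 0.25× versus full-strength LB at 180 min. Intervals are best calculated by resampling operons. This is a sound association, although it does not show that additional regulators cause larger responses.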